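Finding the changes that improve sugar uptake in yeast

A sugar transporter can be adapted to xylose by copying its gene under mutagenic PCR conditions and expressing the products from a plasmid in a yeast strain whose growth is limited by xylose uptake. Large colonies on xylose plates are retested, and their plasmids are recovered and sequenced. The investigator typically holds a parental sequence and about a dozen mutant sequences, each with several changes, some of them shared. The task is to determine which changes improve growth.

The proper reference for these mutants is the library as it stood before growth on xylose. Comparing them only with the parent credits selection with everything that became common during construction. A template variant below the Sanger detection limit of roughly 15–20% can come to dominate through a bottleneck in PCR or cloning. Because its copies gain different additional errors, they look unrelated. How often this happens is not well established, so check each library directly.

First, reserve some transformants before applying xylose selection. Grow them on a permissive carbon source, selecting only for the plasmid marker.

Second, sequence plasmids from about four of these colonies, chosen without regard to size. This is the essential control, and it is worth giving up four winners to pay for it. Another read of the bulk template cannot supply the same information, although existing deep sequencing of the starting library can.

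Third, catalog all changes, and merge identical winners. A silent change that consistently travels with a substitution points to shared descent.

Fourth, classify mutations seen in both sets as likely background. With a starting frequency f, estimated from the unselected colonies, a neutral mutation occurs in all k winners with probability f^k. For f = 0.95 and twelve winners, that is about 54%.

Fifth, consider whether the sample is large enough. A set of n colonies reveals a variant with probability 1 − (1 − f)^n. Four will miss one at 20% frequency about two times in five, so a claim of enrichment requires more.

Sixth, shortlist the remaining substitutions, especially those that gather in one region, such as a single helix, or alter side chains in a similar way.

Finally, place each shortlisted change, and any universally shared one, separately in a clonally pure, sequenced parent plasmid. Measure growth on xylose against the parent in freshly transformed yeast. Where a candidate fails alone, test it with the shared change as well.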